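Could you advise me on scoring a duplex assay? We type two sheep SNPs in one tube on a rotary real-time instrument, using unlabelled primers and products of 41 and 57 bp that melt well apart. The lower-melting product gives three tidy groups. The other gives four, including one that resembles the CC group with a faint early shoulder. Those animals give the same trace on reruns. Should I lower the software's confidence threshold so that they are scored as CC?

Withhold those calls and sequence the primer sites of the higher-melting product before touching the threshold. Choose a ewe or ram from the fourth group, a clear heterozygote and a homozygote. Amplify about 500 bp around the SNP with outside primers, then compare every position of both assay primers with the reads. The short product is useless for this, since its ends are copies of your primers.

That faint shoulder may mark a heterozygote. If its non-C chromosome mismatches a primer, even near the 5' end, that allele can start amplifying late and never catch up. With C making up a fraction p of the product, heteroduplexes form a fraction 2p(1-p), theoretically just 18% at 90:10. The trace then approaches CC. Your rotor's temperature uniformity cannot correct an imbalance created by primer binding.

The 5' effect is only lightly documented, and some mismatches will be harmless, so let the reads decide. If a site varies, replace the assay or move that primer. Revalidate the duplex with replicates and sequencing of every group, including apparent CC animals.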